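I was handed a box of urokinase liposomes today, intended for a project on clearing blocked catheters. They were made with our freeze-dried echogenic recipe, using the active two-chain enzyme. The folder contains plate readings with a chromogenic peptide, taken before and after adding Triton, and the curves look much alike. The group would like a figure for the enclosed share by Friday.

Those curves tempt me to write down almost zero, but that assumes the peptide cannot reach enclosed enzyme. With tPA in this type of liposome, it can. My urokinase might likewise be contributing to both readings, so I need something bulky to switch off only the exposed enzyme. PAI-1 inhibits two-chain urokinase too, which makes it the natural choice.

I'll start with the tPA conditions: 3–5 µM enzyme in 20 mM HEPES, 130 mM NaCl, pH 7.4, with free urokinase alongside. I need four tubes at the same final volume, holding buffer (A), PAI-1 (B), Triton (C), and both (D). Triton goes in first at 0.5%, followed by a two- to fourfold molar excess of active inhibitor. Each gets five minutes at room temperature.

Next I'll dilute 40-fold and onward in series, with 1 mg/mL BSA in the buffer. Each well gets 100 µL of sample and 100 µL of 2 mM urokinase peptide substrate, once I've confirmed that concentration suits it. I'll take initial slopes at 405 nm, subtract blanks, and keep dilutions whose rates scale with concentration.

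If B turns yellow, I mustn't just blame the inhibitor, because that surviving activity is the very thing I'm after. I'll believe it if more PAI-1 cannot lower it, D drops well beneath it, and free urokinase is nearly dead. Then my answer is 100 × B/A, accompanied by 100 × D/C as background.

I am extrapolating from one tPA formulation, and even for tPA, labs get differing results. So I'll measure Triton's effect on free urokinase and correct C accordingly. If corrected C is clearly above A, the peptide may have limited access, and I'll use that value in 100 × [1 − (A − B)/C].

On Friday I'll describe the result as the shielded share of active enzyme, since this test cannot prove that it sits in the lumen.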